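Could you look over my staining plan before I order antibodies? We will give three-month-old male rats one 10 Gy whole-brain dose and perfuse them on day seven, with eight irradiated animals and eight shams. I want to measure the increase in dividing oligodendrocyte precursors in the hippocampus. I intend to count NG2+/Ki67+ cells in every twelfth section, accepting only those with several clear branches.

Day seven after 10 Gy is a time when dividing microglia are up about eightfold in the young adult hippocampus. They can label for NG2, and most keep extensive processes, so your branching rule will not screen them out. Precursor division also rises, but your count may exaggerate it.

Order an Iba1 antibody too, and begin with three brains per group. Stain for all three markers together, alongside single-stain controls and a control lacking the NG2 primary. Image in 0.5 µm confocal steps, looking for Iba1+ cytoplasm enclosing each Ki67+ nucleus.

Calculate c, the proportion of NG2+/Ki67+ cells that are Iba1+, separately for irradiated rats and shams. Multiplying your pooled fold change by (1 − c_treated)/(1 − c_sham) gives the corrected value.

With negligible c in both groups, keep your original count. Otherwise, first try restricting it to Iba1− cells, use NG2/Iba1/PDGFRα sections to test that only the retained cells carry PDGFRα, and report dividing microglia and presumptive precursors separately.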